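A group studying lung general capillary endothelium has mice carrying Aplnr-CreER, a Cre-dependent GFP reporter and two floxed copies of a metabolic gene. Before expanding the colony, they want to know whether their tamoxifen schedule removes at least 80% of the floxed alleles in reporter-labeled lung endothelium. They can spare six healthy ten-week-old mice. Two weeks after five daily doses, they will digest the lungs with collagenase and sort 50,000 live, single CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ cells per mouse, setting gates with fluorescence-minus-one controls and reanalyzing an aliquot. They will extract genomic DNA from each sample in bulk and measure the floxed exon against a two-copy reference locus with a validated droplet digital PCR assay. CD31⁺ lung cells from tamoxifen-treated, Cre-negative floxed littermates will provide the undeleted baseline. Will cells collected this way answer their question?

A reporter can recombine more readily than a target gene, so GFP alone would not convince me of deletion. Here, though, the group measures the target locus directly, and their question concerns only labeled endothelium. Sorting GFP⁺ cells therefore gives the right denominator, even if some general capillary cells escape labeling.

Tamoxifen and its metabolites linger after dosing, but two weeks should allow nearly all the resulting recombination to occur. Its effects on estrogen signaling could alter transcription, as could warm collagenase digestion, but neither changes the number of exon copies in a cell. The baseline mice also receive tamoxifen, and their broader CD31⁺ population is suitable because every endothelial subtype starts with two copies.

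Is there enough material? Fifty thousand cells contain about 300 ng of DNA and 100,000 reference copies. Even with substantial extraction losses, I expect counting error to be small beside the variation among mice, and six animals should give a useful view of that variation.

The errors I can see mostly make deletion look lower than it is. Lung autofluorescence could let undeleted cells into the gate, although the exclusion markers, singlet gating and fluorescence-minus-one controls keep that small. If such cells made up 3% of the sample, a true deletion of 90% would read as about 87%. Reanalysis would not reveal them, since it only confirms that sorted events fall within the gates, but they could not make a poor schedule pass. The same holds for any excised exon that lingers as a DNA circle, which would add copies and make the estimate conservative.

Would it matter if the driver also labeled some endothelium outside the capillaries? It could if they meant to attribute a result to general capillary cells alone. Their 80% threshold, however, applies to reporter-labeled lung endothelium as a whole, so a green cell from an artery or vein is part of the population they want to count. Further subtype gates would only remove cells that belong in the denominator.

I would go ahead with the collection as planned. For each mouse, the deleted fraction is one minus the exon-to-reference ratio normalized to the Cre-negative baseline. A value just under 80% would be borderline, while values consistently above it would show that the schedule meets their target.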